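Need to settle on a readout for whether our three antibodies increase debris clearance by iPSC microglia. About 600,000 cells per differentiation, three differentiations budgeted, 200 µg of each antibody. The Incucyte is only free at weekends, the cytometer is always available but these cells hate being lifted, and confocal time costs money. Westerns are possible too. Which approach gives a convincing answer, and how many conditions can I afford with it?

I'd use the Incucyte at weekends with pHrodo-labelled debris. It needs few cells, avoids lifting them, and gives a time course, so you won't miss an effect that disappears once the controls catch up.

At 15,000 cells per well in a 96-well plate, you have 40 wells in theory and about 36 after losses, which is 12 conditions in triplicate per differentiation. I'd run each antibody at 1 and 10 µg/mL, a matched isotype at both doses, debris with vehicle, and debris with cytochalasin D at about 5 µM. That makes ten conditions, leaving six wells for confirmation, or for a second isotype if your antibodies need one. Add cell-free debris wells for background. At 100 µL per well, you'll use only about 10 µg of each antibody across all three runs.

Plate midweek in the inner wells, with PBS around them. On Saturday morning, preincubate debris with antibody for 30 minutes, add it, and image four fields per well hourly at 10x or 20x for 24 to 48 hours. Use one frozen batch of labelled debris throughout, titrated beforehand on spare cells to give about half-maximal uptake.

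Choose your main measure in advance, such as area under the curve over 12 hours for integrated red intensity, normalised to starting cell number. Judge increased uptake against vehicle and specificity against isotype, since a control antibody, at least an IgM, may itself lower uptake and make an inactive antibody look good. Your n is three differentiations, so make both comparisons within each and show all three. That can support a large, consistent effect, but probably won't rank similar antibodies.

Because pHrodo shows uptake into acidic compartments, a clearance claim also needs evidence of degradation. In the later runs, use the spare wells to feed debris for two hours with your best antibody, isotype or vehicle, wash, fix immediately or after 24 hours, and stain for cargo, such as MBP for myelin, alongside LAMP1. One confocal session should cover it.

If a weekend falls through, use a bottom-reading fluorescence plate reader. Flow and Westerns would cost too many cells.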